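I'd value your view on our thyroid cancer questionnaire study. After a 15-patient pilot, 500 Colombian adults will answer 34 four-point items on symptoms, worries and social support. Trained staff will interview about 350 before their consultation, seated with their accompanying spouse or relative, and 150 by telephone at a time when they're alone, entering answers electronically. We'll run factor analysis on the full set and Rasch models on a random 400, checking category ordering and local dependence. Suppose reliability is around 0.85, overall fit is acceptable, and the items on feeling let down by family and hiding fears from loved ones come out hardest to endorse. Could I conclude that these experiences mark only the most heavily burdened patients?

If I imagine this conclusion proving wrong despite good reliability and fit, I end up back at the moment the answers were given. A Rasch location tells me how rarely people endorse an item relative to their other answers. It can't tell me whether the experience is rare or just hard to admit. Here, 70% of patients would be asked to say aloud that their family has let them down, or that they hide fears from loved ones, with a spouse or relative beside them. Admitting to hidden fears would itself reveal them.

I'd expect substantial underreporting on precisely those items, enough to move moderately common experiences toward the hard end of the scale. The planned checks could easily miss it. A fairly consistent downward shift is absorbed into item difficulty, categories can stay ordered, and two items out of 34 barely affect reliability. The random 400 would inherit the same problem, with about 280 accompanied patients. Any residual correlation between the two items could pass for shared content.

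I also wonder whether the telephone itself changes answers. It may, but both modes involve a trained interviewer, so I'd expect that effect to be modest and less specific to family questions. Since mode and privacy coincide completely here, a difference caused by the relative could be mislabelled as a telephone artefact, when the telephone answers are probably the more candid ones.

So I wouldn't conclude that these experiences mark only the most burdened patients. Their extreme positions probably reflect, at least partly, who was listening. I'd interview clinic patients alone, or let them enter sensitive answers privately with the companion out of the room. If the data are already collected, I'd test differential item functioning between settings in all 500, anchoring on neutral symptom items. I'd expect both family items to be easier to endorse among patients who were alone at the same burden. Only if they remain hardest in private would I read them as indicators of high burden.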